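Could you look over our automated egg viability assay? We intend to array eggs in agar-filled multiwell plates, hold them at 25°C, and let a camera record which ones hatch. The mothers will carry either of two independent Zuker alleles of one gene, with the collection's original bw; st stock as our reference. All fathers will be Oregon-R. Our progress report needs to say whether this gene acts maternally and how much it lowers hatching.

A quick subtraction from the camera counts would treat your reference as normal, although it hatches only about half its eggs. Partly outcrossed mutant/TM6 mothers hatch over four-fifths, so the same deficit looks about 30 percentage points smaller against the parent.

1. Add those heterozygous mothers, also mated to Oregon-R. Image 300 to 400 eggs per genotype across several collections, score at 48 hours, and compare the controls first. If both hatch well, use the parent directly.

2. If the parent falls short, stage timed embryos. One workable protocol is to fix at least 150 eggs per cross after 50 and 90 minutes at 25°C, stain with 0.1 μg/ml DAPI, and leave them in 90% glycerol at 4°C overnight. Include a sperm tail marker to identify unfertilized eggs.

3. Through cycle 8, count nuclei and use cycle ≈ 1 + log2(nuclei). Estimate later cycles from peripheral nuclei.

4. Compare genotypes, for example by ordinal logistic regression. Test the three pairwise P values, smallest first, against 0.0167, 0.025 and 0.05, stopping at the first failure.

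5. Repeat after removing eggs that have not completed cycle 1 from every genotype. In this stock, that erases the staging difference between controls while leaving a later mutant delay detectable. Report both analyses and the fractions removed.

If the controls converge and both alleles still lag, you can safely write that the gene is likely to have its own maternal effect, pending transgenic rescue. You can also say that the parent's eggs appear to fail by the first mitosis. It would go too far to assert that they arrest after fertilization, that the mutation spares cycle 1, or that it causes a particular percentage of the hatching loss.

If the controls still differ or the lag vanishes, leave the claim out of the report, try outcrossing, and retest.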